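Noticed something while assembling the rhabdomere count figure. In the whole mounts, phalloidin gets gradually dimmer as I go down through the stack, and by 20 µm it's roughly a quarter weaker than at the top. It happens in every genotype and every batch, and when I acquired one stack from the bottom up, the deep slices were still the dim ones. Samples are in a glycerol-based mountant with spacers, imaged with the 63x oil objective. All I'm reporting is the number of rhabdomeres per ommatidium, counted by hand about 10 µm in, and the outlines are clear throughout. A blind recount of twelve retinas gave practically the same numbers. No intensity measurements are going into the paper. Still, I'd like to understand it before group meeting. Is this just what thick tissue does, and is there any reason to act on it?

Yes, this is normal for thick tissue, and there is no reason to change anything for your counts. Retina scatters and absorbs light, and the refractive index mismatch between immersion oil and glycerol mountant adds spherical aberration as you focus deeper. Losing a quarter of the signal over 20 µm is unremarkable.

Your reversed stack rules out bleaching during acquisition as the main cause. Limited phalloidin penetration could contribute, but it wouldn't matter here either, because the outlines are clear and the blind recount agrees.

For group meeting, call it depth-dependent attenuation that is common to all genotypes and doesn't affect counting. State the counting depth in the methods, use panels from comparable depths, and carry on with the figure.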